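How does a poisoned culture pass for healthy? I've been reading about following bacteria by their heat output. A metal can leave the initial growth rate nearly normal while altering a later phase, and opposing changes can cancel within one rate.

Drug nanocrystal suspensions have a comparable blind spot. Their mean particle size can hold steady while needles grow, probably because abundant small particles dominate the reading and sparse needles escape sampling. Both summaries lose track of the part that changed.

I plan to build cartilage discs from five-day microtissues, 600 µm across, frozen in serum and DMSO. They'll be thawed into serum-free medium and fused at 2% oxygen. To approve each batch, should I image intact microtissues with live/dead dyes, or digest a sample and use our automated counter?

Digestion would blend surface with interior, and blending shrinks a localised effect. The surface is my sensitive phase, or my needles, although nothing cancels here. With the outer 10 µm dead, the counter could report 90%, and I'd approve a batch whose every joining face was damaged. I'll choose confocal imaging.

I also need to prevent the injury. Direct dilution can kill that layer, presumably by dropping protein osmotic pressure too quickly, and the resulting glycosaminoglycan-poor seams persist. I'll clear the DMSO with warm 90% serum, soak for five minutes each in 50% and 10%, and only then go serum-free.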